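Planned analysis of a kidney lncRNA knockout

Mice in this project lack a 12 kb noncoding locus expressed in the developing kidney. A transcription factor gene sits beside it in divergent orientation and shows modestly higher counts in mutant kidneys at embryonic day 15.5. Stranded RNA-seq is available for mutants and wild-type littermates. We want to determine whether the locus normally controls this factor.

Before interpreting counts, we will plot uniquely mapped kidney reads by strand through both flanking genes in both genotypes, scaled for faint intergenic signal. Deletions can remove terminators on either strand while sparing unannotated promoters, so an extended antisense RNA could inflate even a divergent gene's counts. We will identify wild-type transcripts starting outside the deletion and ending inside it, then follow them in mutants. If one reaches the factor before fading to background, we will report an allele effect and leave normal function unresolved. Reinserting a terminator would test causation.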